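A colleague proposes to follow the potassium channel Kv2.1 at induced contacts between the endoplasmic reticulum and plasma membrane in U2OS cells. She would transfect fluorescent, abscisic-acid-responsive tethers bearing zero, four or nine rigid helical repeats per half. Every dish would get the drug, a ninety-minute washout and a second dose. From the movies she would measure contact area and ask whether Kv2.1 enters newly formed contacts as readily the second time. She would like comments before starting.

The washout is the part to change. In U2OS cells, the spacerless tether recovers fastest, and even its half-time is about an hour. Ninety minutes leaves roughly a third of the area that is going to disappear. With longer rigid spacers, contacts assemble faster, become larger and disperse more slowly, and more remain at the close of a recording. Her second dose would therefore act on a mixture of old and new contacts, and Kv2.1 in a surviving contact could be scored as fresh entry.

Simply using the quickest tether would defeat her purpose. Kv2.1 overlaps extensively with nine-repeat contacts in these cells, whereas shorter spacers partly or largely shut it out.

She should begin with a single matched cycle of dosing and washout for the zero- and nine-repeat tethers, noting each cell's membrane fluorescence beforehand. Imaging must cover at least five half-times of the slower tether, so she should expect well over five hours.

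To obtain the contact area fraction A, she can top-hat filter the plasma membrane channel, apply Otsu's threshold and refine the mask morphologically. Each decay is then fitted with A(t) = P + (A_peak − P)exp(−kt), with the plateau P allowed to vary. This yields a half-time of ln2/k and, using baseline A₀, a residual fraction of (P − A₀)/(A_peak − A₀). The fraction keeps a bigger peak from being mistaken for poorer reversal.

She should compare constructs in the whole population and then among cells of like starting fluorescence. A gap that closes on matching means she must control expression. No gap in either comparison permits a common washout. A gap that persists means every construct she keeps needs its own calibrated rest.

My recommendation is to ask the Kv2.1 question with nine repeats, accept the longer experiment, and withhold the second dose until contact area has returned to baseline.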